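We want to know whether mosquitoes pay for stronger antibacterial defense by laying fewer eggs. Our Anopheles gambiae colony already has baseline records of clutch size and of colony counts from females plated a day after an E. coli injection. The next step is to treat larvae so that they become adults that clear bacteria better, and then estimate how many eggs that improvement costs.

Most people would first inject heat-killed bacteria, so that no infection follows the larvae into adulthood. But consider how the estimate arises:

Cost = (control eggs − treated eggs) ÷ (control log load − treated log load).

Heat-killed E. coli leaves adult loads essentially unchanged, so the denominator approaches zero and the ratio means nothing. Lowering those loads apparently takes a stimulus that outlasts metamorphosis.

Therefore, inject early fourth instars with about 34,000 live, tetracycline-sensitive E. coli in 69 nL, which should roughly halve female loads. Give another group 1 µm carboxylate-modified microspheres at 0.2% solids in PBS, and keep untreated, sterile-broth and heat-killed controls. Challenge five-day-old adults with tetracycline-resistant E. coli, and plate them individually on tetracycline 24 hours later. Count eggs from their unchallenged sisters, and calculate the cost only once protection holds across three independent trials.

Lingering infection could itself reduce clutches, so plate some unchallenged females without antibiotic. An egg deficit in the bead group would suggest a cost that needs no infection. The persistence explanation is unproven, and these comparisons let you examine it in your colony.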